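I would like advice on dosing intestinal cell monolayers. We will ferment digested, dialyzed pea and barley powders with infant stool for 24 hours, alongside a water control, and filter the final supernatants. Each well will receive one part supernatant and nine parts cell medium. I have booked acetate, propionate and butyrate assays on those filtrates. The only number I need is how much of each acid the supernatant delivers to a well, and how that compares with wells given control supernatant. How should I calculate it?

Use the final concentrations, just as you intended. Assay the same filtrates that will go onto the cells and divide each concentration by ten to allow for your dilution. Multiply that value by the volume of liquid in the well if you want an amount, remembering that millimolar times milliliters gives micromoles. For the comparison, subtract the dose delivered by the control filtrate from the dose delivered by the pea or barley filtrate.

Endpoint readings do cause trouble when they are used to say how much acid the microbes produced. Cultures of digested powders often hold different amounts at inoculation, and those differences remain in a final comparison with water. A production question therefore calls for each vessel's starting level.

Your question concerns only what reaches the cells. A molecule of acetate counts toward the dose equally whether it was in the culture from the beginning or appeared overnight, and removing the starting amount would understate the exposure. Go ahead with the assays you have booked, and report the results as delivered doses.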